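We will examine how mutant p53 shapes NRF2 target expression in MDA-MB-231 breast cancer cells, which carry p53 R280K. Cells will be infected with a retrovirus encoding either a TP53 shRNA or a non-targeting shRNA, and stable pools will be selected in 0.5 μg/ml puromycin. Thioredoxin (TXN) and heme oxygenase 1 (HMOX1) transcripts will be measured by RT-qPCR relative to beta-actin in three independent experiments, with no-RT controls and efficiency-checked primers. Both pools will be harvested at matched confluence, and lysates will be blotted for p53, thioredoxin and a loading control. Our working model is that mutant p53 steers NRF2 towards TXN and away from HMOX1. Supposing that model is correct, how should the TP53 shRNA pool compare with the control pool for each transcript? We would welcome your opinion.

If this experiment misled me despite clean controls, where would I look? The blot would confirm p53 loss, and the qPCR controls would vouch for the measurement, but neither would reveal the hairpin silencing other transcripts. The non-targeting shRNA has a different seed sequence, so it cannot reveal that either.

How much would that matter? To reverse the prediction, an unintended target would have to outweigh the loss of an abundant mutant protein that, by assumption, regulates both genes. HMOX1 responds to many stresses, so I could imagine a spurious rise there. However, general stress or altered NRF2 activity would tend to move both genes the same way. Mimicking or reversing their opposite responses would take a coincidence that I consider unlikely. A second hairpin would strengthen the attribution, but I see no reason to expect a different result.

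If the model is correct, I expect the TP53 shRNA pool to have less TXN mRNA and more HMOX1 mRNA than the control pool. Removing R280K withdraws help from NRF2 at TXN and lifts the restraint at HMOX1. The blot should show much less p53 and probably a more modest fall in thioredoxin.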